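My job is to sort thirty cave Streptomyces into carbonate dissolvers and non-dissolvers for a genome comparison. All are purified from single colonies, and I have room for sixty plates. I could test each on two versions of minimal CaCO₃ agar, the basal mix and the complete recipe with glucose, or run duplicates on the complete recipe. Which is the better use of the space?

Mixed cultures are the usual fear before sequencing, but these are already purified.

What bothers me is defining inability from well-fed cells alone. A difference that emerges under pressure goes unseen if none is applied. Flatworms lacking neural support cells find darkness almost normally when rested, and falter badly only after prolonged shaking under light.

Sugared colonies would be my rested worms. Duplicates could agree perfectly while I put capable strains in the negative group and blurred the genome comparison. Glucose stops many cave Streptomyces from clearing minimal agar, although it promotes clearing on dilute nutrient agar. The suppression is unexplained.

I'll use both versions, each with 2 g/l CaCO₃. The primary plate gets no sugar, and its partner gets 5 g/l glucose. After four weeks at 28°C beside uninoculated plates, a halo on either counts. Strains that grow but clear neither will be labelled as showing no detectable dissolution on these media.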